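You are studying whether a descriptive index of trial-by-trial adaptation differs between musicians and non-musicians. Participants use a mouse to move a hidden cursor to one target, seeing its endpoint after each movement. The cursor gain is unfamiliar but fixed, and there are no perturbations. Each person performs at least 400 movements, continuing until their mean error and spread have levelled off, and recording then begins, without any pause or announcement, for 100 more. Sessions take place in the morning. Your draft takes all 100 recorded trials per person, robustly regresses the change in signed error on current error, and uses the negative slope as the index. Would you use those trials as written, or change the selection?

The regression has a simple meaning once performance is stable. Because the change in error is the next error minus the current one, its least-squares slope on current error is approximately the lag-one autocorrelation minus one. The index is therefore about one minus that autocorrelation, and robust fitting mainly limits the influence of lapses. Independent motor noise alone would give a value near one, so the index is not a pure learning rate. That limits a mechanistic interpretation, but the stated aim is descriptive, and no other choice of trials would remove this property.

The main way selection could manufacture a group difference is by including initial learning. A shared drift from large errors to small ones raises the autocorrelation and lowers the index, so a group that learned the gain faster could appear to differ in steady-state behaviour. Here, each person completes at least 400 movements and reaches a plateau in both mean and spread before recording starts. The gain then stays fixed, leaving no evident transient to exclude.

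A second candidate is a disturbance at the start of recording, such as forgetting during a break or extra effort after an instruction. With no pause or announcement, the first recorded movement is simply the next in the series. The stopping rule might favour an unusually quiet stretch, but that stretch precedes the analysed trials, so it does not directly constrain their errors.

Finally, 100 trials provide 99 consecutive pairs, giving a standard error of roughly 0.1 per person and a small finite-sample bias. Equal series lengths keep that bias similar between groups. Trimming would worsen precision, while selecting trials by error size would distort the relationship being measured.

Use all 100 recorded trials per person, as written. The design gives good grounds for confidence that they represent steady-state behaviour and suit the descriptive comparison of musicians with non-musicians.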